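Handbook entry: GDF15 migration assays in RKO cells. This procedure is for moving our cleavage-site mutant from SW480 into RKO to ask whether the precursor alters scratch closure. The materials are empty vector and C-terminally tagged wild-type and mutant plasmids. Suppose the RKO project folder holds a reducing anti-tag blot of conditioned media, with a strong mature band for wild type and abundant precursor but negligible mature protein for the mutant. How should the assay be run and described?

1. Note which cells supplied the medium on the blot. Trouble arises when a mutant's reputation is carried into an unchecked host. GDF15 R193A, for instance, favors secreted precursor in SW480, HCT116 and LoVo but still leaves a mature-sized band in Caco-2. Your blot comes from RKO, the line you will assay.

2. Read the two lanes together. The wild-type lane shows that these cells process GDF15 and that the blot detects the product. The mutant lane shows good secretion with negligible cutting. Because the probe recognizes the tag, endogenous GDF15 does not enter the comparison.

3. Accept the construct for this line. The necessary evidence is already in the folder, and there is no leftover band to justify a search for backup sites.

4. Transfect vector, wild type and mutant in parallel, scratch the monolayers, and image them at matched times. The vector wells supply the baseline for closure.

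5. Cite the blot with your results so that readers can see the basis for the description, and treat the mutant as a precursor-only reagent in RKO.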